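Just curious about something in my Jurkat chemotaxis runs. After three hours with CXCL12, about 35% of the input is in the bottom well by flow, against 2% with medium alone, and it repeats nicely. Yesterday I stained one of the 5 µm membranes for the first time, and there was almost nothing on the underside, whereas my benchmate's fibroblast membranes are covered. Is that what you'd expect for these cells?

Yes, that's just what you'd expect. Jurkats are suspension cells and adhere only weakly to an uncoated membrane, so once they squeeze through the pores they drop into the bottom well. Most of the few left hanging on wash off during fixing and staining. Fibroblasts attach and spread on the underside, which is why your benchmate counts the membrane while you count the medium.

Flow on the lower well is the right readout, and a reproducible 35% against 2% is a strong response. The bare membrane also suggests that you aren't missing a firmly attached population, so there's no need to stain it routinely. That would only be worth revisiting if you coated the inserts with something like fibronectin or VCAM-1, which can keep more cells on the membrane.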